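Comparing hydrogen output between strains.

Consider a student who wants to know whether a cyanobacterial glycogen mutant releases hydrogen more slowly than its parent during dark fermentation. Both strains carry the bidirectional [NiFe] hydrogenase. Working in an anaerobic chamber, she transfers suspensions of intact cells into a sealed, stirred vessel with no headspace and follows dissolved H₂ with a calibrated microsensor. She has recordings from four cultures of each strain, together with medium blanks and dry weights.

Hydrogenase rates measured in cleared extracts depend on how well the enzyme stays active after cell breakage. Even without exposure to air, H₂-dependent viologen reduction in such material may cease within tens of minutes. Anaerobic desalting followed by 2.5 mM reduced glutathione can help there, probably by removing small inhibitors or residual oxygen and encouraging reactivation.

This student's cells were never broken. Their hydrogenase remains in the cytoplasm with its natural electron donors, and its performance in those surroundings is exactly what she wants to measure. There is no lysate to clean up, and adding a thiol could disturb the physiology under comparison.

The standard analysis therefore applies. Convert the sensor signal to µmol H₂ per litre, select the linear production phase by the same rule for every recording, and subtract the drift of the medium blank. Multiply the slope by the vessel volume in litres and divide by the dry mass present. Compare the strains using independent cultures as replicates. Report the result as net cellular H₂ production, which reflects electron supply as well as the amount of enzyme.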